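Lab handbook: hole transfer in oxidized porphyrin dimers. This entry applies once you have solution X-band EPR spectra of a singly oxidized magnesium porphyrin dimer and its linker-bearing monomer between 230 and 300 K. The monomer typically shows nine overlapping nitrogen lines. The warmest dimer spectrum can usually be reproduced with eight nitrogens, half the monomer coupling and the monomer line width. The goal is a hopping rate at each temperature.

That match establishes neither fast exchange nor negligible protons, because proton averaging narrows lines while finite hopping broadens them. Nitrogen-only exchange fits may still fail.

1. Record frozen-solution ¹H ENDOR of both compounds, since matching spectra justify transferring couplings.
2. Simulate it and exchange the largest isotropic proton couplings alongside nitrogen, since hopping averages both.
3. Refit the monomer's residual width at each temperature with this model and negligible exchange, to avoid counting protons twice.
4. Fix those widths and fit only the dimer's rate.

Evidence is limited, so compare fits with and without protons.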